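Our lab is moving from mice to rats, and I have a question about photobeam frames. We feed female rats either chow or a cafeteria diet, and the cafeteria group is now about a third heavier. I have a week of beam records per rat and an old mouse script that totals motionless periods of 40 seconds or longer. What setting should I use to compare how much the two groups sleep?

A beam record measures movement, and the relationship between movement and sleep can change with diet and obesity. In mice fattened by diet, scoring still periods as sleep can hide a real daily excess of an hour or two. Settings of 20, 30, 40 and 50 seconds all share this failure. A new diet can also increase sleep without an equivalent fall in activity.

That evidence comes from male C57BL/6J mice, so the size and direction of any error in your rats are unknown. No setting can be assumed safe.

Present each rat's counts as locomotor activity, split by light phase and into two-hour bins, and say that they leave the sleep question open. Answer that question with EEG/EMG, making sure the equipment does not stall weight gain.

If you want the script for later cohorts, run it alongside EEG in both groups. For every rat and phase, subtract EEG sleep from script sleep. Then subtract the chow group's mean error from the cafeteria group's. Accept the script only if that difference is small beside your expected effect, and confirm any adjusted setting in fresh rats.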